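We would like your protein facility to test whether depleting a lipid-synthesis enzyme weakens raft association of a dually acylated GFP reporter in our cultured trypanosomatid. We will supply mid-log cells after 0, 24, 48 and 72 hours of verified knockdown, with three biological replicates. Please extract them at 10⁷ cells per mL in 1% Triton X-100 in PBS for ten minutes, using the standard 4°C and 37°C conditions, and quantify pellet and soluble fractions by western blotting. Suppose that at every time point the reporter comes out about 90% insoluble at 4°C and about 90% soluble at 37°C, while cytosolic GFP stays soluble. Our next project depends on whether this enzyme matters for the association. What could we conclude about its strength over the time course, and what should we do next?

Would I read identical results at every time point as showing that the enzyme does not matter? I would first need to know that the assay could have revealed a weakening.

Could the pellet simply be unlysed cells or aggregated reporter? Soluble cytosolic GFP argues against failed lysis, and release at 37°C argues against aggregation or firm cytoskeletal attachment. I would accept temperature-dependent detergent resistance, although that does not prove rafts exist in living cells.

Could the knockdown have failed? You have verified it, so I set that aside. However, losing the enzyme does not guarantee losing its product, because residual activity, slow lipid turnover or uptake from serum might maintain the pool.

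What would a real but partial weakening look like? It could look exactly like your result. At 4°C, lipid packing is so favoured that even a weakened association may survive. At 37°C, even the normal association is almost entirely lost. The temperature at which half the reporter dissolves could shift substantially between those extremes while both readings stayed at 90%. More replicates or time points would only measure the same two plateaus more precisely.

What can I conclude, then? Cold detergent resistance persists through 72 hours, but I cannot say whether the strength of association is unchanged. I would not choose or abandon the next project on that basis.

What would I do next? I would extract uninduced cells across intermediate temperatures, such as 10, 15, 20, 25 and 30°C, keeping cell density, detergent and timing fixed. I would then run all four time points in triplicate at temperatures bracketing the transition and compare their midpoints. If the enzyme supports the association, I expect the midpoint to fall as depletion proceeds. I am confident this is a more sensitive test, but cannot predict whether it will shift.

What would make an unchanged curve convincing? I would want a mild sterol-depletion control showing that the assay detects weakening, and a lipid measurement showing that the enzyme's product actually fell.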